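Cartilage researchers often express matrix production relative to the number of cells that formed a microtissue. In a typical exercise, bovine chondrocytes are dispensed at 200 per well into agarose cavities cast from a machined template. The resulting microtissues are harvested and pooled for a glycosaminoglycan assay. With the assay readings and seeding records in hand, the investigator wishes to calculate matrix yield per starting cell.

A surface to which cells cannot adhere can still trap them. Agarose may tear as a template is withdrawn, including a polished or coated one, and cells caught in the damaged wall mostly remain there for days. Those that get past build a convincing microtissue. Seeding records thus set only an upper limit on its founding population, and losing half the cells would halve the apparent yield per cell.

The correct denominator is cells delivered minus cells outside the aggregate. Obtain the first term by counting roughly ten dispenses from a stirred suspension. Obtain the second, which routine photographs miss, by imaging the full depth of several cavities from each casting at a defined starting time. Spare wells with fluorescent cells help. Verify the difference by counting nuclei in a few newly formed aggregates, and present it separately from the dose, with its standard deviation, well number and time.

Losses of a tenth to a half are plausible but sparsely documented. Chondrocytes and each new template therefore need their own measurement.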